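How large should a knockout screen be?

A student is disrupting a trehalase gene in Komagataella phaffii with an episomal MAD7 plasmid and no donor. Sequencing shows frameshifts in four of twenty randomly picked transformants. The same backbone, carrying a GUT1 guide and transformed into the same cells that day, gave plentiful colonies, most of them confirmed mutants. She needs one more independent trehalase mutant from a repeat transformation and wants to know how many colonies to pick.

A mutant colony arises only if the nuclease is made, enters the nucleus, cuts its target, and leaves a disruptive repair. The edited fraction p reflects all four events.

The first two are shared by every guide on a backbone. They become suspect when MAD7 edits poorly everywhere, as is usual in this yeast with human codons and an SV40 signal. The remedy then is the Set7 signal paired with a validated coding sequence. Here, however, the same backbone disrupts GUT1 in most colonies, so expression and import are adequate. The lower fraction belongs to this guide or locus, and ordinary sampling applies without a rebuild.

Each independent colony lacks a frameshift with probability 1 − p. All n colonies lack one with probability (1 − p)^n, so the chance of success is 1 − (1 − p)^n. Requiring 95% gives n ≥ ln(0.05)/ln(1 − p).

With p = 4/20 = 0.2, she needs fourteen colonies. Because twenty colonies give only a rough estimate, picking about thirty would also cover a true fraction of 0.1.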